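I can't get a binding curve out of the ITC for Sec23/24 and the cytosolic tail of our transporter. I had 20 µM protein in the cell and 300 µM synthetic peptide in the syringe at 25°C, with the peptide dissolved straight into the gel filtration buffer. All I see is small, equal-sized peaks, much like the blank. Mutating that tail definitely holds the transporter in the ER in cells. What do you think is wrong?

My best bet is that the binding is too weak to see at those concentrations. Export signals often bind Sec24 with a Kd of tens to hundreds of micromolar, and rely on oligomerization and the membrane for avidity. Your titration ends at roughly 50 µM peptide, so a Kd of 500 µM would fill only about a tenth of the sites, giving small, nearly equal peaks.

I would switch to fluorescence polarization, titrating Sec23/24 as high as it stays soluble into 20 to 50 nM peptide, labelled away from the motif. Use your ER-retained mutant as the negative control. Even a partial curve shows specific binding if the mutant stays flat.

To stay with ITC, use about 50 µM protein and 3 to 5 mM peptide, and fix the stoichiometry at 1. Readjust the peptide's pH, since residual TFA can overwhelm the buffer at that concentration, and run a matching blank. Do it at 10 to 15°C, which also covers the second possibility, that the binding enthalpy is near zero at 25°C. Polarization signal without any heat would point that way.

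If your gel filtration buffer is based on potassium acetate, put both protein and peptide in the same concentration of KCl for either assay. Acetate binds the arginines that recognize carboxylates in Sec24's B site, so it may further weaken an acidic or C-terminal motif that binds there.

Next, consider whether you have the right partners. Cargo can be selective for Sec24A/B or Sec24C/D, so try one from the other pair. The peptide may also lack something essential, such as a free carboxylate on a C-terminal motif (check that it wasn't supplied amidated), phosphorylation or flanking sequence. A known peptide ligand for your isoform is the quickest way to confirm that the protein is active.

If the control binds and your tail doesn't, try pulling down Sec23/24 with densely loaded GST-tail beads and brief washes, which restores some avidity. Repeat it with cytosol, since binding only there suggests an adaptor or another isoform. ER retention can also reflect misfolding, so your cell result doesn't prove direct binding. Comparing wild type and mutant in a budding assay would test packaging, while grafting the tail onto a reporter would test whether it is sufficient for export.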